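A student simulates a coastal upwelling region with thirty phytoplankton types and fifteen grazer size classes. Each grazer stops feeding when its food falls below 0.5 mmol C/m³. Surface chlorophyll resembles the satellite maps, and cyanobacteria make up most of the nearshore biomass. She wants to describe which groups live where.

Grazers of every size stop feeding at the same concentration.

**Why does that matter?** It probably overprotects tiny cells, already the best nutrient competitors, and can leave diatoms scarcest.

**What should she change?** She should give each grazer a threshold of 0.012·V^0.27 mmol C/m³, where V is its volume in µm³, and calculate feeding only from summed, preference-weighted prey above it. Small grazers then crop small cells while diatoms accumulate.

**How can she check?** This scaling lacks experimental confirmation, so she should compare both runs with observed group biomass. Chlorophyll cannot validate composition.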